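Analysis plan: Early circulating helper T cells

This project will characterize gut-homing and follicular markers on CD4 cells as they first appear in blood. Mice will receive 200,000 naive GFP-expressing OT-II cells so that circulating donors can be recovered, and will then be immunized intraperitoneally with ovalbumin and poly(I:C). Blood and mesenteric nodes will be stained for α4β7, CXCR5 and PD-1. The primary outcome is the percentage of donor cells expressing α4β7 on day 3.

Day 3 α4β7 frequency in mesenteric nodes is higher after large OT-II transfers than after small ones, despite the expectation that competing precursors would express less. Since this dependence ends by day 5, a late control cannot validate our primary outcome.

We will therefore include 5,000-cell and 50,000-cell arms, immunized like the main arm, and sample all three on days 3 and 5. Early dose comparisons will use nodes, as low-dose blood will be too sparse.

The principal contrast will be each higher arm's mean percentage minus that of the 5,000-cell arm, by marker and day, with 95% confidence intervals. We anticipate a transient positive α4β7 contrast and none detectable for CXCR5.

Relative egress will be calculated per subset as donor cells per gram of weighed terminal blood divided by nodal donor cells. We expect comparable values across arms, recognizing that survival and tissue entry contribute.

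Early blood phenotypes will be reported as dose-dependent, beside the low-dose node results. Absence of CXCR5+PD-1+ cells from blood will not imply absence from lymph. Conclusions will apply only to this receptor and regimen.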